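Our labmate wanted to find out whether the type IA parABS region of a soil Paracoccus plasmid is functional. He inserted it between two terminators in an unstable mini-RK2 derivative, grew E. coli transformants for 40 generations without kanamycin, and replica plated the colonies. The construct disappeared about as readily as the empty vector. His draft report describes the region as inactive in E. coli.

That conclusion is premature. ParB can spread past terminators and silence genes the vector needs, concealing real partition activity. He should flank the entire region with symmetric, high-affinity lac operators, keep replication and marker genes outside, and add lacIq to the plasmid itself. Abundant LacI can then occupy the operators and obstruct ParB. Without that extra repressor, he risks the same negative result. Because support for this remedy is limited, he should passage empty and cassette vectors with and without lacIq, omitting inducers. Stabilization that requires lacIq would point to masked activity.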